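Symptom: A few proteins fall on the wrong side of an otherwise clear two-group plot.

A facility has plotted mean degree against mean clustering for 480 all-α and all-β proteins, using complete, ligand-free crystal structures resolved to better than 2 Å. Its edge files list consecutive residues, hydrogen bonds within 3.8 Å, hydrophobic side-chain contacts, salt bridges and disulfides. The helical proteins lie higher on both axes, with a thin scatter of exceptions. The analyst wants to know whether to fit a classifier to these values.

Yes, fit it to the values you have.

Network construction becomes the suspect when residues are joined by proximity alone. Cα cutoffs of 7–8.5 Å create triangles in helices and sheets alike, blurring the classes, and linking every heavy-atom contact also separates them poorly. With Cα graphs, you would need to search for the narrow useful window near 5.5 Å before passing judgment on the averages.

These edge files contain only chain links and specific chemical interactions. Their 3.8 Å hydrogen-bond limit is well within the workable span of roughly 3.4–5.0 Å. That source of blurring is absent, so there is no reason to rebuild the graphs. A few exceptions are normal.

1. Assemble one row per protein, containing its family, known class and two averages. Mean degree is twice the edge count divided by the residue count. Mean clustering is the average of 2t/[d(d−1)], for a residue with d neighbours that share t edges.
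2. Reserve some whole families from each class for testing, so that close relatives cannot flatter the result.
3. Fit an ordinary logistic regression of class on the two averages, using the remaining families.
4. Apply the fitted model once to the reserved proteins. Give the fraction correct for all-α and all-β separately, with the number tested in each.
5. Count the exceptions as errors wherever the model misassigns them. Do not remove them merely for lying on the wrong side.
6. Save the edge definitions with the coefficients, so that future structures are processed identically.

Read the reserved-family accuracy in the usual way, as an estimate for similar well-resolved, ligand-free structures. The model chooses between two classes only. Proteins that combine substantial helix and sheet can land in either group and need another means of assignment.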